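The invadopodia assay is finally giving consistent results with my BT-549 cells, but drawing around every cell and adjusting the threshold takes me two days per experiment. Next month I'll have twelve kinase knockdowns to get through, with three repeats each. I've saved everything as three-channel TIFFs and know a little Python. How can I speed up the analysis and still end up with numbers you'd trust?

I would automate it with Cellpose for the outlines and a short scikit-image script for the measurements. Allow a few days to set it up, after which each experiment should need about an hour of checking. I'm assuming your channels are gelatin, actin and nuclei.

1. Build a test set from 20 to 30 images you have already scored, covering different days and both weak and strong degradation. Reserve half for validation.
2. Load the TIFFs with tifffile and run Cellpose on actin plus nuclei. Exclude cells touching the image border, and correct a few masks and retrain if it struggles.
3. Correct the gelatin for uneven illumination, subtract the camera offset and divide by the intensity of intact gelatin in each field. The median works if most of the coating is undamaged.
4. Choose one relative threshold, starting around 70 to 80% of intact intensity, and discard specks of a few pixels. Tune it until cell-free and GM6001 controls score near zero. Avoid per-image Otsu thresholding, which finds holes even in intact gelatin.
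5. Export degraded area per cell, cell area, percentage of degrading cells and cell count. Also measure total degraded area per nucleus in each field, because moving cells leave holes behind.
6. Save an outline overlay for every image and review these blind to condition. Compare the reserved images with your manual scores, looking for bias at either extreme, then freeze the settings.

Before running each knockdown through the script, look at its raw gelatin and actin images. Knockdowns that alter adhesion or contractility may tear a coating that withstands control cells, and counting those gaps as digestion can hide or reverse an inhibition. Suspect sharp-edged gaps beside bright, bunched gelatin, especially if they persist with GM6001. Exclude those regions and their cells from steps 3 to 5, report how much you excluded and compare results with and without them.

For the screen, aim for about 100 cells per condition per repeat, with fields chosen in the nuclear channel and identical exposures. Include a non-targeting control in every batch, plus GM6001. Treat the three repeats as your sample size, and compare log-transformed repeat means with the control using Dunnett's test, with experiment as a blocking factor. Check hits for changes in spreading or survival, and confirm them with a second siRNA or shRNA.

If installing Cellpose becomes a struggle, CellProfiler can do the same job without code and works well for separated cells.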